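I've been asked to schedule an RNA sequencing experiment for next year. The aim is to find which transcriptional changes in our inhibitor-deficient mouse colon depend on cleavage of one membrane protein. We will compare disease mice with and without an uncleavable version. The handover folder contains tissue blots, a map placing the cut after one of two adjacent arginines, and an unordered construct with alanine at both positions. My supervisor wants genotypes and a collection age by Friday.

The gene list will only mean something if the edited protein still works, so I have to settle the construct first. Two alanines could give me a null-like colon, and I would mistake its injury response for an effect of blocking cleavage. I'll propose glutamine at the mapped arginine alone. The neighbor stays unless blots from knock-in disease tissue show substantial cutting.

I can't clear the allele on expression, localization or dimerization, since all three can look fine in a badly affected animal. Before booking libraries, I need survival, histology and permeability for otherwise normal homozygotes alongside wild type, the substrate knockout and the protease knockout. A match to the substrate knockout means redesigning. A match to the protease knockout suggests that ordinary cleavage has a job to do.

Friday's collection age must be provisional, because I need disease to have begun while the allele alone still has normal histology. I'll sequence wild-type, knock-in, disease and knock-in disease animals. The single-change preference has thin support, so the knock-in-only group is essential.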